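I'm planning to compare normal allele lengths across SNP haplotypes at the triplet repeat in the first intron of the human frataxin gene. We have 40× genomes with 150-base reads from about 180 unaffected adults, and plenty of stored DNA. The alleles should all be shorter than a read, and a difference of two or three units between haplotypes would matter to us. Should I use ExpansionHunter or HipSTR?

Use long-read amplicons for the lengths, because neither caller is dependable enough here. At this repeat, the Alu-embedded GAA tract of FXN, calls from 40× short reads can disagree with amplicons in about two-thirds of people carrying longer normal alleles, even though those alleles fit within a read. Both callers are affected. HipSTR often reports only the short allele, so carriers look homozygous and the haplotype comparison is biased. A likely cause is that fewer reads span longer alleles.

The most important choice is to sequence amplicons from all 180 people. If you follow up only those with a long call, you will overlook the hidden carriers.

1. Assign SNP haplotypes from your existing genomes. Short reads remain suitable for well-mapped SNPs.
2. Amplify the repeat from each person by long-range PCR, and check the product sizes on a gel.
3. Purify the products and sequence them by nanopore, with one basecalling model for the whole project. About 3,000 reads through the repeat per person support a consensus for both alleles, although the minimum isn't established.
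4. Call lengths with TRGT and look at individual reads, especially wherever a call conflicts with the gel or the haplotype.
5. Size a subset independently, for example by capillary fragment analysis, before describing the counts as exact or benchmarking anything against them. Include short and long alleles, and use identical repeat boundaries for both methods.

Extra depth cannot replace that last step, because it leaves systematic bias untouched. At a hexamer repeat on older nanopore chemistry, changing the basecalling mode can move counts by about two units. No such offset is established for FXN or newer chemistry, so let your own subset tell you whether you have one.

This costs DNA, money and time, but it recovers alleles that HipSTR misses. Budget for amplicons across the whole cohort.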